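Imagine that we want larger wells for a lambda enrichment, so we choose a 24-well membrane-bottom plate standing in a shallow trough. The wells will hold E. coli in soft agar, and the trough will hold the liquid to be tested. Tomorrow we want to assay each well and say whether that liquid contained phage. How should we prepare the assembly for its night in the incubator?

What you recover from such wells depends partly on their cover. Overnight at 37 °C, lambda on E. coli is recovered from soft agar under adhesive PCR film, but a loose lid leaves you with none. Even broth, which works with both, gives more under film. So simply putting the lid on can hand you a false negative.

When you change hosts or conditions, check with a half-sealed plate over known phage, including wells without bacteria to show what diffusion contributes. Tonight, press film over every well, and redo any lidded negative that way.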